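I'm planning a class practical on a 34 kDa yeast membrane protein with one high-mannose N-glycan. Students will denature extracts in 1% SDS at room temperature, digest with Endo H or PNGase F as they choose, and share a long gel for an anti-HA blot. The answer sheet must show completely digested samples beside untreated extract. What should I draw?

Aggregation is the usual fear with membrane proteins, but your students won't be boiling anything. I would think more about letting two treatments with slightly different products share one answer. When a measurement reports size only indirectly, a difference that looks negligible on paper can show, probably because shape, charge and detergent binding contribute too.

Here PNGase F removes the entire glycan, while Endo H leaves one GlcNAc of 203 Da. If you draw a single digested height, students who chose Endo H may find their band a little high and decide that a perfectly good reaction failed.

That one sugar can put a membrane protein of this size visibly above its PNGase F product. Draw three heights: untreated at the top, Endo H lower by roughly 1–1.7 kDa, and PNGase F a shade lower still. The evidence for the last step is thin, so rehearse on the class's gels. Take both digests to completion, adding nonionic detergent before PNGase F, and load them in adjacent lanes as thin, equally strong bands. If they separate repeatedly, keep the drawing. If they don't, draw them level and explain that this gel cannot tell one sugar from none.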